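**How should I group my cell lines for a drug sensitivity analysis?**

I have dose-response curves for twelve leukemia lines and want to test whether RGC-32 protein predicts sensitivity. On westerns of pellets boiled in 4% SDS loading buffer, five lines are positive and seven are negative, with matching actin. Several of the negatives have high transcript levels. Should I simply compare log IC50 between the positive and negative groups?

Check the group labels before choosing a test. SDS buffer alone can recover RGC-32 incompletely, so your negatives with high mRNA may be low expressers. Matching actin cannot establish how well RGC-32 was extracted.

Make your loading buffer with and without 300 mM NaCl, substituting 0.6 mL of 5 M stock for water per 10 mL. Lyse paired, equal pellets from the negatives and a known positive, with the same sonication and heating. Run each pair on the same blot at equal cell equivalents, and compare complete, unsaturated bands after normalizing to actin.

If salt consistently uncovers or boosts the band, confirm it by knockdown and remeasure all twelve lines that way, since positives can gain signal too. Don't apply a correction factor to the old data. The evidence is only qualitative, and no typical gain is known.

Your groups may still differ, but as low versus high, in which case I would relate log IC50 to the measured protein level. If salt has no effect, compare your existing groups and label them "detected" and "undetectable under the conditions tested".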